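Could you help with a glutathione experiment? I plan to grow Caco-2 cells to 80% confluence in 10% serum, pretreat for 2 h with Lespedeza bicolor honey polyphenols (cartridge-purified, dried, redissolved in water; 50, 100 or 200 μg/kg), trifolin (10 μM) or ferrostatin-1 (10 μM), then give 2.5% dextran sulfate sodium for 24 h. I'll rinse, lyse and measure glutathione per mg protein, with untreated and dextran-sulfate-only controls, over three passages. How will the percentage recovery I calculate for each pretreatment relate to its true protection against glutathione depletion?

Your percentage recovery should be a fair estimate of each pretreatment's protection against glutathione depletion, within experimental error. Calculate it for each passage as 100 × (pretreated − DSS only)/(untreated − DSS only), where DSS is dextran sulfate sodium and all values are glutathione per mg protein. Zero means no protection, and 100% means that glutathione stayed at the untreated level.

Toxicity from the pretreatments could distort this by killing cells or depleting glutathione independently, but it is unlikely at these doses. Taking a kilogram of medium as about a litre, the extract is only 0.05 to 0.2 µg/mL, or roughly micromolar at most for typical polyphenols. That is far below the levels that usually harm Caco-2 cells. Ferrostatin-1 at 10 µM is a routine protective dose, and 10 µM is modest for a flavonol glycoside such as trifolin, particularly in serum. Rinsing removes detached cells and leftover compound, while normalising to protein corrects for moderate differences in the amount of cells harvested.

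Treat the three passages as your independent replicates, and report the mean recovery and its spread alongside the underlying glutathione values. Precision will depend mainly on how far DSS lowers glutathione, since that drop is your denominator. With a clear drop, a recovery of 60% means that the pretreatment offset about 60% of the loss at 24 hours.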